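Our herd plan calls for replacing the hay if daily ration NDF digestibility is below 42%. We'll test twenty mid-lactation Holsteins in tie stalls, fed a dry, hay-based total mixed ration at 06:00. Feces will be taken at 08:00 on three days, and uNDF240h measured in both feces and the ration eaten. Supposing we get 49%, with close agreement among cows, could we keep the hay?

Best answer: A book value for dietary marker would be a concern, but you're measuring your own.

You are reading a daily cycle at just one point, which shifts every replicate the same way. That spoils a decision if the shift could carry the result across the cutoff. On rations like yours, fecal marker and calculated fiber digestibility tend to be lowest 0–4 hours after feeding and near their peak at 12, probably from uneven digesta movement. An evening sample could therefore pass a marginal ration.

Your two-hour samples lean low, though, and you only need to clear a minimum. The daily mean would probably be above 49%, and even a three-point error the other way would leave you well clear. Sample as planned and, with that result, keep the hay.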